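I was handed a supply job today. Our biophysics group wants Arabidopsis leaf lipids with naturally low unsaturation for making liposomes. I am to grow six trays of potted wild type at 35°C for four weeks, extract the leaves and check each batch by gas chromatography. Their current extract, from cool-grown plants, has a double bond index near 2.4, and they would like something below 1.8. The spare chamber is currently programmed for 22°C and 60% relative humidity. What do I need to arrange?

If I change only the temperature, I may have almost no leaves to extract. At 35°C and 60% humidity, the vapor pressure deficit is about 2.2 kPa, double its present value. Extra watering is unlikely to rescue seedlings that lose water faster than they can take it up. For weeks above 32°C, I need at least 80% humidity, which here brings the deficit back to about 1.1 kPa.

I will log the hot chamber at tray height, add a humidifier if necessary and confirm the temperature afterward. The cutoff is one lab's experience and the water explanation is inferred, so one tray goes in first. If it stalls, I will compare humidities at 35°C before telling anyone that the temperature is impossible.

The seedlings get seven days at 17°C, followed by 25–30 days of uninterrupted humid heat. I will then extract expanded leaves from plants that are still growing, run methyl esters from an aliquot and calculate Σ(mol% × number of double bonds)/100. Each vial's label will carry that index, the temperature and the humidity.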